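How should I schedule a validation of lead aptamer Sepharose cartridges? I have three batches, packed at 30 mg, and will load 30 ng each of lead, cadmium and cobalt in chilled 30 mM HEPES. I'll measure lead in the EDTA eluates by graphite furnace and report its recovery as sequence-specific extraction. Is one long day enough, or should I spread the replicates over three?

Before booking days, look at what your number includes. It totals everything caught anywhere on a porous solid, and such materials have countless low-affinity sites that can collectively trap a trace analyte very reproducibly. Enzyme assays on cellulose offer a warning: replicates can agree closely while all reading low, probably because the enzyme adheres to the fibres.

Your bias goes upward, since you measure what was retained. The backbone and support will contribute lead, so even a badly folded batch could pass on all three days. Measuring only lead would also hide the cadmium and cobalt eluting with it.

In a buffer that dilute, DNA need not have the right sequence to hold divalent metals. You need a medium that shuts down this background before replication is worthwhile. Switch conditioning, loading and washing to 5 mM MgCl₂ at pH 6.0 and 4 °C, with a 5 mL wash. It is unbuffered, so check the pH after adding acidic standards. Then run every batch on each of three days beside poly-T, measuring all three metals. Look for about 80% lead recovery, about 10% on the control, and under 15% carryover of cadmium and cobalt.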